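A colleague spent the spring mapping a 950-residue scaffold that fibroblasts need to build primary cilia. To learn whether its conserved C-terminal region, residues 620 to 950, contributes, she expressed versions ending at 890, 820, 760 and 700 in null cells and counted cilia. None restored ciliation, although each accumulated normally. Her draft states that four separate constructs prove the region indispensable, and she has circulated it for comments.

A truncation series can lose activity and then regain it as the deletion grows. Cutting into a fold leaves a stump that can misfold, misdirect the protein or block its other parts without lowering its abundance. Every construct here keeps at least 80 residues of the region, so the four failures may be a single artifact repeated.

The decisive construct is missing. She should test the N-terminal portion alone, ending it near 610, 615 and 620 after checking that these positions spare the preceding domain. She should also test the C-terminal region alone. Enough cells must be counted to distinguish weak rescue from the null, even for constructs that localize poorly. She can then plot ciliation, as a percentage of wild type, against endpoint and confirm any rebound in independent lines.

Rescue would make the region dispensable for ciliation in these cells, with any shortfall reported. Failure at every boundary, with normal abundance and retained partner binding, would support her claim. How often such rebounds occur is unclear, so the draft should leave the question open until she has looked.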